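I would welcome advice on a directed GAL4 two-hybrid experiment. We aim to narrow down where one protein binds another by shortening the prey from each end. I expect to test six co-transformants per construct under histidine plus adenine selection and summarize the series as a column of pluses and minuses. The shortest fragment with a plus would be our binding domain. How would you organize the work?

A quick column of minuses could exclude fragments that still bind and put your domain boundary in the wrong place. Some real partners activate both reporters in only 5–20% of colonies. If yours respond at 10%, the chance of six straight failures is 0.9^6, or roughly half.

Begin with the unshortened pair. Patch around 100 colonies onto reporter medium, one per patch, and do the same for each of the two empty-vector controls. Use Fisher's exact test to look for an excess of responders, and enlarge the sample if a small one misses significance.

If the response turns out to be confined to a minority, try replacing the pluses and minuses with counts from 50–100 colonies per construct. Score growth together with blue colour on X-α-Gal, and verify rare positives by transforming again and doing a pull-down. The counts do not measure affinity.

If almost every colony responds and the controls stay blank, six will do for your pluses. Either way, take the negative fragments that define each boundary to about 100 colonies before you name a domain.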